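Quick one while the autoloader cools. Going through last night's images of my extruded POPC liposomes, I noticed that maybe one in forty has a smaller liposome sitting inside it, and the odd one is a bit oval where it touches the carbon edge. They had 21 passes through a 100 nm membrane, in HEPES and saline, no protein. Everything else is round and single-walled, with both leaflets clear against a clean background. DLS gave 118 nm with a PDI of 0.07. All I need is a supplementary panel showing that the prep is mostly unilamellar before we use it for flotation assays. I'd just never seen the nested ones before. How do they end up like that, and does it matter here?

A few nested liposomes are normal after extrusion, and one in forty won't matter for flotation. Hydrated lipid starts out multilamellar, and occasionally an inner vesicle survives the pores. Others form when a deformed vesicle folds inward and pinches off. The enclosed membrane is hidden from your protein, but it is only a tiny share of the total lipid. The ovals are just soft vesicles deforming against the carbon, and your DLS result is typical of a good prep.

For the panel, I would do this:

1. Show a representative field with a 100 nm scale bar, leaving in a nested vesicle if one is there, and add an inset of the two leaflets.
2. Count about 300 vesicles across several holes and squares, scoring each as unilamellar or nested/multilamellar.
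3. Report the percentage and number counted alongside the DLS diameter and PDI. Your estimate would put it at about 97 to 98% unilamellar.

Don't worry if the EM diameters come out below 118 nm, since DLS weights larger particles more heavily. If a future experiment needs fewer nested vesicles, five to ten freeze-thaw cycles before extrusion usually help. This batch is ready to use as it is.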